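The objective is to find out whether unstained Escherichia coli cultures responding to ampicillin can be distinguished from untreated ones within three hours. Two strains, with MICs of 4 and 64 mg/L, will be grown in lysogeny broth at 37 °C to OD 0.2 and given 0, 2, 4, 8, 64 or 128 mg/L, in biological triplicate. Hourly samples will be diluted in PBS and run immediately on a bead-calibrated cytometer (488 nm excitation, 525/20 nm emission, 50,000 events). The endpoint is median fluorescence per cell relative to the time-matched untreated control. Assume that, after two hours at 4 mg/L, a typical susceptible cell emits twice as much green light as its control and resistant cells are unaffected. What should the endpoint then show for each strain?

Let's imagine that the beads and untreated cultures looked fine, yet we misread the result. What could they have missed? The first candidate is cell size. Near its MIC, ampicillin makes cells elongate and bulge, and a cell with twice the volume can give twice the flavin fluorescence at an unchanged concentration. That could explain much or all of our doubling. However, we only want to distinguish responding cultures from untreated ones, and elongation is itself a response to the drug. It would mislead us only if we claimed that fluorophore concentration or metabolism had increased.

Next we ask whether the events in our median are really cells. Lysis could replace bright cells with dim debris, but debris would have to make up a substantial share of the gate to erase the shift. That is plausible for the susceptible strain at 64 or 128 mg/L, especially late. At 4 mg/L and two hours, we are given that the typical cell is brighter, and ordinary scatter gating with immediate acquisition should preserve that.

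Finally, bacterial autofluorescence is weak, so instrument background can compress the ratio. If background equalled the control cell's own signal, a true doubling would read as 1.5-fold. It would have to be several times larger to hide the shift in a median of 50,000 events, so some compression is more likely than a lost result.

At two hours and 4 mg/L, we should therefore see the susceptible strain at roughly twice its control, or somewhat less with background, and the resistant strain at about one. The endpoint distinguishes them within three hours, whether or not enlargement supplies the extra light. The resistant strain may also respond at 64 to 128 mg/L, where we reach its own MIC.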